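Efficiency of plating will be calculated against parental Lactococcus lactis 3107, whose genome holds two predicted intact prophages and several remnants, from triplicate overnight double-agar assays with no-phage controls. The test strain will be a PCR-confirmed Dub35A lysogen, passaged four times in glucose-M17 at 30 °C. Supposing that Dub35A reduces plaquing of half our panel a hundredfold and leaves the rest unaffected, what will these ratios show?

Each counted plaque begins as a particle from a stock plated on both hosts. That particle must adsorb, inject its DNA, replicate and spread far enough to be seen. Stock concentration and inactive particles cancel in the ratio, leaving the difference between the lawns.

Inside the cell, incoming DNA could be stopped by immunity or defence genes from the resident prophages. However, those elements are present in both strains, so their contribution also cancels. They would hide an effect only if they already blocked the same step as Dub35A, and the supposed hundredfold reduction is additional to that background.

Plaques could also arise from another source, since prophages can induce spontaneously. Released Dub35A should not plaque on its own immune lysogen, and the same holds for the resident prophages on either lawn. The no-phage plates would reveal an exception.

Finally, some lawn cells could have lost Dub35A during passage and become permissive. These would need to form a substantial fraction of the lawn to sustain visible plaques. Integrated prophages are usually lost rarely, and cured cells are exposed to reinfection, so four passages at 30 °C are unlikely to produce that fraction.

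The ratios should therefore be about 0.01 for the affected half of the panel and about 1 for the rest. Ordinary plating scatter, roughly twofold, will not blur those groups. The values describe the effect of adding Dub35A to 3107 with its existing prophages.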